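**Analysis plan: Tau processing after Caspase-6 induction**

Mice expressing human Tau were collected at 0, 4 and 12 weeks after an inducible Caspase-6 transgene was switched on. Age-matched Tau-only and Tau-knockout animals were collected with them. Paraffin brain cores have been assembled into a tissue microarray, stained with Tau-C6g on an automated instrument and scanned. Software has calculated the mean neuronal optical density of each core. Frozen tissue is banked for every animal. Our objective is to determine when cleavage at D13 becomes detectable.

**Primary outcome.** Cleavage will be judged by denaturing immunoblot. Scanner values will be reported only as immunoreactivity, because Tau-C6g can stain paraffin-embedded mouse brain that lacks its epitope. Automation measures that unknown target as faithfully as it would measure cleaved Tau, so even a rising time course would not establish cleavage.

**Samples and references.** Banked tissue will be extracted in RIPA buffer with protease and phosphatase inhibitors. The reference will be about 200 ng of recombinant human Tau treated with 330 ng of active Caspase-6 for one and four hours at 37°C. To test for missed cleavage, we will heat a human Tau lysate for five minutes at 95°C, centrifuge it and acetone-precipitate the supernatant. After resuspension in caspase buffer, 100 µg will be digested identically. Untreated portions of both will be retained.

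**Measurement.** Each SDS-PAGE gel will carry these controls, knockout lysate and about 20 µg per sample. Membranes will receive Tau-C6g overnight at 4°C, at a dilution that reveals the recombinant protein only after digestion, followed by a light-chain-specific secondary. Companion blots will use Tau12, which spans the cut, and a total Tau antibody. Selective loss of Tau12 signal will support successful digestion.

**Decision rules.** An animal will be scored positive if it shows a Tau-sized band found in neither knockout brain nor untreated recombinant Tau. Attribution to Caspase-6 will require a signal above that of age-matched Tau-only mice. Animals without a band will be scored inconclusive, since the antibody can overlook cleaved Tau of brain origin. A blank digested brain control will reinforce that caution. Negative early samples will not be used to date the onset of cleavage.

**Limitations.** Supporting evidence is sparse, and detection of in vivo cleavage by this blot is unproven. We will reconsider imaging only under conditions that leave knockout cores blank and allow preadsorption to abolish staining.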